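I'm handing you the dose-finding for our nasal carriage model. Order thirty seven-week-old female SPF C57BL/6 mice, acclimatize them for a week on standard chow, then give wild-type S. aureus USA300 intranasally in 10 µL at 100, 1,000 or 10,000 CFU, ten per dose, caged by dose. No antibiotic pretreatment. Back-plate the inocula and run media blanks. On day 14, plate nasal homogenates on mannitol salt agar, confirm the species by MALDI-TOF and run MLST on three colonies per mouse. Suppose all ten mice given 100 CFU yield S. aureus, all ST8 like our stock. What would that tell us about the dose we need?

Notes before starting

A hundred CFU is a tiny dose. Mouse nasal models commonly use ten million or more, and even then carriage often dwindles over a couple of weeks. Ten out of ten at a hundred-thousandth of that, with the resident flora intact, would be remarkable, so I need to know what else could produce it.

A dilution error would have to be enormous, and back-plating would catch it. Sampling variation is only about ten cells either way. Media blanks cover contaminated reagents, and MALDI-TOF excludes other mannitol-fermenting staphylococci. Cagemates could pass the organism around, making ten positives only two or three independent events, but that still requires 100 CFU to have established somewhere.

The larger gap is that I won't know whether the mice were negative to begin with. SPF means free of a specified list of organisms, and S. aureus is often not on it. Some breeding colonies carry it persistently, passing it from mother to pup, so a whole shipment could arrive positive. An established population in nose and gut could dwarf my inoculum and give positives at every dose. Nothing in this protocol samples an uninoculated mouse.

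Does ST8 rescue the interpretation? It helps, since many mouse isolates belong to other lineages. But MLST reads only seven housekeeping fragments, and ST8 is a widespread type that includes plenty besides USA300 and can occur in laboratory mice. Three colonies from each animal could simply be thirty copies of one resident clone. Against such a surprising result, that match is insufficient.

I'm fairly sure the result as described would not establish the dose we need, though resident carriage is only a risk until tested. I'll run the series with two additions. I'll culture nasal swabs and faeces during acclimatization and use only negative cages, and I'll check the day 14 isolates alongside our stock by PCR for mecA, PVL and ACME. If previously negative mice then carry our strain, I'll take 100 CFU seriously.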